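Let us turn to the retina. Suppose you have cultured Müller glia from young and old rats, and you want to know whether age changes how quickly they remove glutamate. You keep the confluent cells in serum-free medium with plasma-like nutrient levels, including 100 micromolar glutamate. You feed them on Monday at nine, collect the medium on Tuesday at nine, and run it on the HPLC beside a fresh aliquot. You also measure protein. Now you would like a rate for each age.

What catches a glial physiologist's eye is that 100 micromolar. It is only 100 nanomoles in each milliliter, and you have left it for a whole day on cells equipped with high-affinity glutamate transporters and glutamine synthetase.

How long might it last? Patient-derived glioblastoma monolayers carry similar equipment, and in serum-free physiological medium they can empty that pool in around three hours. Feed them daily and they get a brief pulse, then twenty-one hours of next to nothing. Divide the loss by twenty-four and your rate is about eightfold too low, or worse. If your young and old glia both run out, they will show identical consumption, because you gave them identical amounts. Tuesday's sample gives you a lower bound and no more.

Now, different labs get different results, and I cannot promise you three hours for retinal cells. You have to check in your own dishes.

So stay at the bench on Monday. Keep your normal density and volume, and sample at zero, thirty minutes, and one, two, three, six and twenty-four hours. Do the same in wells without cells, and subtract whatever change happens there. Plot the concentrations and fit just the first, nearly straight stretch.

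Then test your fit. Are several of its points well clear of the detection limit? Does the slope stay put when you discard the last one? If either answer is no, go back and sample sooner, or add more medium.

Next, take the drop in micromolar per hour, multiply by milliliters, and divide by milligrams of protein. That is your uptake, in nanomoles per hour per milligram. Divide the starting concentration by that same drop and you know roughly when the glutamate runs out. Double the medium per cell and it should last about twice as long.

Finally, read glutamine in the same samples, since some glutamate may come back out in that form. And make your comparison of young and old while both still have glutamate to take up.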